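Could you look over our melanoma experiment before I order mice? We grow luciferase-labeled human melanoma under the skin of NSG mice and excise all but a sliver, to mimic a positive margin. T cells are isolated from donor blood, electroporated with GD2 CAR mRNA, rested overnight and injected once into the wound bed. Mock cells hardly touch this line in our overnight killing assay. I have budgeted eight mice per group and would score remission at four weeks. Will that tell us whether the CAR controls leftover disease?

Remission in this kind of experiment comes from two overlapping processes. The CAR acts for roughly a week, until its expression fades. The donor cells can also attack the tumor without it, usually from about day 8, perhaps through alloreactivity or sheer local numbers. An overnight assay misses that slower effect. With unexpanded cells on a sliver of tumor, be prepared for 80–100% remission in your mock group. Distinguishing 95% from 85% would take about 140 mice per arm, so I would revise the plan.

1. Make early tumor burden primary. This is the change that matters most. Image after surgery and on days 2, 4, 6 and 8, and compare the change in log bioluminescence with that in same-donor mock recipients. Keep four-week remission as secondary.

2. Consider expanding the cells for about five days. Background remission may fall to around half, and you should see less graft-versus-host disease, which can kill mice whose tumors have responded.

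3. Set a postoperative imaging cutoff before assigning treatments. Aim consistently for about 90% removal, because leaving a quarter of the tumor can mean progression in every group.

4. Include saline and an irrelevant CAR. The GD2 cells should pull away early from both mock and irrelevant-CAR cells. Beating saline shows only that T cells do something.

5. Pilot every donor. My figures come from limited glioblastoma experience, and the timing applies to two doses of expanded cells. For your melanoma and single dose, measure how long the CAR lasts, when mock regression starts, and the standard deviation σ of the log change. Then lock the analysis window.

6. Order about 16(σ/Δ)² + 1 mice per arm, where Δ is the difference you want to detect. This gives 80% power at two-sided 5% significance. If σ were 0.4 log units and Δ were 0.5, you would round up to 12.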